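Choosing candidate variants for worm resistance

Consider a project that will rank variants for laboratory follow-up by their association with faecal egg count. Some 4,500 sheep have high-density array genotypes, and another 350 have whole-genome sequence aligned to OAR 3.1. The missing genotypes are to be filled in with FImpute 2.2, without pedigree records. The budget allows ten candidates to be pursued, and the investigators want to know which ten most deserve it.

Most analysts would feed in every variant that survives filtering and sort the resulting associations by P value. That can fail at two stages.

The first is the run itself, because FImpute can lose the whole of chromosome 10 over the interval from 70 to 74 Mb. Deleting this interval from the input allows completion. It must then be recorded as unimputed, so that nobody reads the gap as an absence of resistance variants.

The second failure gives no error message. Completed chromosomes can contain long runs of unreliable genotypes, perhaps reflecting too few array markers for the local variation. A causal variant imputed badly can rank beneath a neighbour imputed well. To find such places, withhold 70 of the 350 sequenced sheep at a time, strip them to array density, and impute them from the others. After five rounds, compute the true-versus-imputed correlation for each masked variant and average it megabase by megabase.

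Keep low-scoring windows, roughly those beneath 0.7, in the scan with a warning attached. Genotype their candidates directly before awarding them any of the ten places.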